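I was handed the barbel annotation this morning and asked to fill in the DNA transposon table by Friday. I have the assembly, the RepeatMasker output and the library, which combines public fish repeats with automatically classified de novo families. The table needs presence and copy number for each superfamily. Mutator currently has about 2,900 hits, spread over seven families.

Those 2,900 hits really amount to seven claims, since each hit just repeats its family's label. Agreement from the de novo families won't reassure me, because their classifier may have consulted the same public entries.

So I need the seven consensuses translated in six frames. My references should span Mutator-like clades and other superfamilies, especially hAT and P, and omit the entries I'm judging. I'll hold back some divergent, genuine Mutator transposases to see whether my test recognises them.

What matters most is whether each candidate fits a curated DDE domain alignment. I'll add them with MUSCLE's profile mode and inspect the three catalytic residues and flanking blocks. Borderline ones go into a maximum-likelihood tree, provided they align. An 8–11 bp target site duplication or a zinc finger won't settle anything alone. Families without a transposase stay unconfirmed unless their ends and duplications connect them to a validated family.

I'll also run tBLASTn on the assembly with one transposase per clade and vet whatever the library missed.

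Friday's table gets validated insertions, with unconfirmed hits alongside. If everything fails, I'll put "none confirmed" and footnote the 2,900, without claiming absence. If time runs out, I'll mark the count unverified.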